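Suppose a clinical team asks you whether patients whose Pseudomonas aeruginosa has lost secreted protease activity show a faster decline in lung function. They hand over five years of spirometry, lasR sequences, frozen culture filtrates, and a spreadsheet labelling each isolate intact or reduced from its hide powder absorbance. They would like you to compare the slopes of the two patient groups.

Your comparison depends on those labels. Hide powder can pass a deficient clinical mutant as normal even when the reference strains work perfectly. That puts patients in the wrong group and can blur a real difference. So rebuild the groups first. Test coded filtrates for milk clearing and elastin digestion, judging each against proficient and deficient controls. Low on both means reduced, retained on both means intact, and splits need repeating. We don't know the general misclassification rate, so count how many of your own labels change. Then fit the slopes.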